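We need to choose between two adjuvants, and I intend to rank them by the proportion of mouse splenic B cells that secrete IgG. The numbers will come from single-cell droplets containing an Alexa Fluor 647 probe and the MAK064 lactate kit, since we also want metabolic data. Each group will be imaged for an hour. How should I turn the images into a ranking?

Base the ranking on parallel runs without the lactate kit. With it, the dye fades in roughly 10–60% of occupied droplets, depending on immunization and timing, so lost IgG readings could distort your comparison.

In the combined runs, calculate each whole droplet's percentage fall from its first intensity to its lowest later one. Flag falls exceeding the median plus three standard deviations of occupied, kit-free droplets. Mark those cells' IgG as unmeasurable, but keep their lactate values, since dropping them biases lactate downward. Choose the adjuvant from the kit-free secretor fractions.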